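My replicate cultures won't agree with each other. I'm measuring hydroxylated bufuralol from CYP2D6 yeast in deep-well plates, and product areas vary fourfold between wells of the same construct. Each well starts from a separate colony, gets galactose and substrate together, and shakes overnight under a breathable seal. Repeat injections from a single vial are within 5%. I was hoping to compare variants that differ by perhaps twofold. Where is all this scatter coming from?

Most likely your wells are reaching induction at different densities and growth stages. Colonies differ in inoculum size, glucose carryover and plasmid copy number, and adding substrate with galactose turns every difference in induction lag into a difference in product.

Grow precultures to saturation in selective glucose medium, pass them through raffinose, then induce at a matched OD600 of about 0.4 with 2% galactose for 16 hours. Wash and resuspend at equal OD in 100 mM phosphate, pH 7.4, with glucose. Add around 50 µM bufuralol and stop after 30 to 60 minutes with an equal volume of acetonitrile containing internal standard. Check that product formation is linear over that time.

Uneven aeration and evaporation come next, especially if the edge wells stand out. Use no more than 500 µL in square 2 mL wells, shake hard enough to prevent settling, humidify and randomise positions. Sample workup could also contribute, since repeat injections only test the instrument.

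One plate will separate these. Run separate colonies alongside one culture split across edge and centre wells, and work up one finished culture several times. Whichever step introduces the scatter is your culprit.

Four to six transformants per variant with a CV below 20% should resolve twofold differences. If colonies still disagree after matching growth, integrate the constructs at one locus.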